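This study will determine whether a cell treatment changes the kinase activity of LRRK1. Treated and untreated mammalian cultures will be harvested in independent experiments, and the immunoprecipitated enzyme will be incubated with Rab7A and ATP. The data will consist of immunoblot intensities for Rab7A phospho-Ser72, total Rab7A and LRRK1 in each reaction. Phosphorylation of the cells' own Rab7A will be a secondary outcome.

The primary analysis will use only samples lysed in 0.3% (w/v) CHAPS and washed without Triton. Conventional lysis in 1% Triton X-100 leaves LRRK1 poorly active despite normal yield, so a strong LRRK1 band will not count as proof of a sound preparation. CHAPS and 1% digitonin both retain activity closer to that of recombinant enzyme, and CHAPS is selected on cost.

Specific activity will be calculated as (phospho-Rab7A / total Rab7A) / LRRK1 signal and compared between conditions within each experiment. Kinase-inactive LRRK1 will establish background. Serum-starved cells given 160 nM PMA for 30 minutes will serve as the positive control, with a rise of roughly sevenfold expected.

Because the detergent effect is only lightly documented, a pilot will measure it in matched cultures against recombinant LRRK1. Good recovery with activity far below that benchmark will prompt a buffer review before any biological interpretation.

The secondary outcome will be measured in parallel Triton lysates, since CHAPS releases about half as much total and phosphorylated Rab7A. Raw intensities will not be compared across detergents.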